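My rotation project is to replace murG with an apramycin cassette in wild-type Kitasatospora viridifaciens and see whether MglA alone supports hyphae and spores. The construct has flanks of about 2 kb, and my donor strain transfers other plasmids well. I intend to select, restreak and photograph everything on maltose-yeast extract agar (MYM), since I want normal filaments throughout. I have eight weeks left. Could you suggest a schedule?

Use separate media for making the mutant and examining it. Despite MglA, a murG deletion can be impossible to recover on MYM, although it grows well there afterwards. Your plan could make a dispensable gene look essential.

In week one, prepare LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add 25 mM magnesium chloride and 5% horse serum. Mate on it at 30°C, overlaying after roughly 20 hours with nalidixic acid and 50 µg/mL apramycin. If mating is poor, mate on standard agar and transfer for selection.

Keep the plates through week three. Spend weeks four to six restreaking and screening for backbone loss, always on LPMA, since the second crossover removes the gene. Resistant cells can retain murG on another chromosome copy, so verify its absence by sensitive PCR.

Then move promptly to MYM, before wall-free variants are selected, and compare with the parent after seven days. These timings are starting points and recovery rates are unknown, so include a parallel MYM selection.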